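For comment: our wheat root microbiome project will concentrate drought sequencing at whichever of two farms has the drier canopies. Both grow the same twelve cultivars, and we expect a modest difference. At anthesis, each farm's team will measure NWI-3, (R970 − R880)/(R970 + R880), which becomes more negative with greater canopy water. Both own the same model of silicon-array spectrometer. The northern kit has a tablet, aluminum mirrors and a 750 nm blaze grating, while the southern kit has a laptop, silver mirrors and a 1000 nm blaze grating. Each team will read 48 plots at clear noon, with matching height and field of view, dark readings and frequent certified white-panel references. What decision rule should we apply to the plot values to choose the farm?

My first instinct is to choose the farm with the less negative mean, but each farm has its own instrument. Could equally wet canopies give different values? The tablet and laptop should be irrelevant. Mirror reflectivity and ordinary grating efficiency multiply the canopy and panel signals alike, so they cancel. Cultivars, growth stage and viewing geometry are matched.

Light arriving at the wrong pixel would not cancel, however. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. From general optics, a 1000 nm blaze is most efficient in second order near 500 nm, whereas a 750 nm blaze peaks near 375 nm. The southern kit is therefore especially exposed at 970 nm, while northern contamination would lean more toward 880 nm. An order-sorting filter would prevent this, but none is listed.

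Would the panel rescue it? The panel is bright in blue light, while wheat is dark in blue and bright in the infrared. Leakage inflates the reference proportionally more than the canopy reading, lowering apparent reflectance. If R970 falls just 2% more than R880, the index shifts by about minus 0.01, which could rival a modest farm difference. The south would look wetter and we would sequence the north. Both kits would still read their panels perfectly, and 48 plots would only make the error precise.

I am confident in the mechanism, though unsure whether these units already block it. Blocking it is cheap, so I would fit both with a long-pass filter near 700 nm for all panel and canopy readings. I would then read a few shared plots side by side to confirm that any remaining offset is small.

With those filtered readings, I would average plots within each cultivar and calculate twelve north-minus-south differences. We choose north if their mean's 95% interval lies wholly above the measured instrument offset, and south if wholly below, including the offset's uncertainty. Otherwise, the farms are unresolved and we split the sequencing.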